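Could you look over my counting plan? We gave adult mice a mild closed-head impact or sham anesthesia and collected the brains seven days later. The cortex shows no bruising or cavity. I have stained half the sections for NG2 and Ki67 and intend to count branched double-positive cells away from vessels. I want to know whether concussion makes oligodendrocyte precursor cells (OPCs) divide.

Stain your remaining sections, shams included, for NG2, Ki67 and Iba1 together. Even in intact cortex, dividing microglia can carry NG2 and keep their branches, so your criteria would admit them. Their numbers rise roughly eightfold a week after 10 Gy of radiation in young adult rats, and concussion could likewise inflate your injured group's count. Only your own staining will show by how much.

Inspect each Ki67+ nucleus in confocal steps of about 0.5 µm. If Iba1 surrounds it, score a microglial cell or macrophage, regardless of NG2. Compare groups using only nonvascular NG2+/Iba1− cells as presumptive OPCs.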